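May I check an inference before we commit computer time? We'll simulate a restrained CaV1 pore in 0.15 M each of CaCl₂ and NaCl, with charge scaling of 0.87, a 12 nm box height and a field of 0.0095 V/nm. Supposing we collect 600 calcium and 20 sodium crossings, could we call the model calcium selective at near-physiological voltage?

Sparse sodium counts are the common objection, but twenty are ample to distinguish that ratio from parity.

Counting competitors under an imposed drive can distort their proportions if the drive is strong. This pore loses nearly all its preference at 200 mV, probably because sodium escapes the calcium block.

Your effective voltage, though, is 0.87 × 0.0095 V/nm × 12 nm, or about 99 mV. That is where the block holds and crossing counts are an appropriate measure.

So yes, you could. Run it as designed, and report that outcome as about 30:1 at 99 mV, with the usual counting interval.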